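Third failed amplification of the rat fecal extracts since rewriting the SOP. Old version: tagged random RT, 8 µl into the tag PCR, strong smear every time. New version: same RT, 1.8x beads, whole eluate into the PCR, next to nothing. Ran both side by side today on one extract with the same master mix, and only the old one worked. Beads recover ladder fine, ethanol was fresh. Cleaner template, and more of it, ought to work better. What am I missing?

Most likely the beads remove leftover tagged random primer that your old PCR depended on. First-strand cDNA has only one tag, and carried-over primer can add the second, allowing exponential amplification. For example, 8 µl at 2.5 µM into a 50 µl PCR gives up to 0.4 µM, an ordinary working concentration. This may not hold for every protocol, so test it.

Split one RT and compare these with an uncleaned control:

1. Add tagged random primer back to cleaned cDNA at the old carryover concentration. Rescue confirms the explanation.
2. Use cleaned cDNA equivalent to 8 µl of RT. Rescue suggests the whole eluate overloads or inhibits the PCR, so use less.

If neither works, suspect loss of short cDNA, which a double-stranded ladder wouldn't reveal, and return to the old SOP.

To keep the cleanup, make the second strand first. Heat the RT to 95°C for two minutes, chill, add exo-minus Klenow, and incubate at 37°C for an hour.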